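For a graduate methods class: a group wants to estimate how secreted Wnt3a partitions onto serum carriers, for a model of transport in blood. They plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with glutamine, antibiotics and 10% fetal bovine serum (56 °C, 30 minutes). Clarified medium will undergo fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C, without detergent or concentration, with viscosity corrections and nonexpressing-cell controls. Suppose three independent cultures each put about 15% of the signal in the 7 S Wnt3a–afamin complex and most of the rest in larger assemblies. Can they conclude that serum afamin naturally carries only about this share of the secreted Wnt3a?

Let us start with what the 15% measures, which is the share of fluorescence sedimenting at 7 S in this particular medium. Nonexpressing cells account for background fluorescence, viscosity corrections support the sedimentation coefficients, and avoiding detergent and concentration removes two obvious ways of disturbing complexes. With three cultures agreeing, we can accept the measurement. GFP could alter partitioning, but even a perfectly neutral tag would leave us asking whether the carriers resemble those in blood.

So we follow the serum. It was held at 56 °C for 30 minutes before it met any Wnt3a. That treatment is meant to destroy complement activity, but it is not selective, and other proteins can unfold or aggregate too. Afamin keeps Wnt soluble by sheltering its lipid in a hydrophobic pocket, which requires a properly folded protein. If heating reduces the pool of competent afamin, the displaced Wnt3a will associate with itself, lipoproteins or aggregated serum proteins. We would then see a small 7 S peak and plenty of larger material, just as described. How much bovine afamin survives this treatment is uncertain, so we cannot assert that this happened, but neither can we assume it did not. Replicate cultures would all share the damage, and nonexpressing controls cannot reveal lost binding capacity.

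Next we consider dilution. The medium contains a tenth of serum's afamin concentration, while the cells overproduce Wnt3a. Competing serum carriers are diluted equally, so their ratios are preserved, but Wnt self-association does not scale with them. The afamin share therefore need not be a constant that we can transfer to blood.

We cannot conclude that afamin naturally carries only about 15%, and there is a real risk that this figure understates its role. Before putting a number in the model, we would repeat the cultures with heated and unheated portions of one serum lot, and vary the unheated serum concentration to see whether the share levels off.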